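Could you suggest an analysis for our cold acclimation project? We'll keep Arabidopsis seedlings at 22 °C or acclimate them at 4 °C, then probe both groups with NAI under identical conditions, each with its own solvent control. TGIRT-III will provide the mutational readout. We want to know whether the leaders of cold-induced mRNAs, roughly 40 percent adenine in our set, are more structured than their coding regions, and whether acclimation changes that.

What catches my eye is 40 percent adenine combined with NAI and TGIRT-III. Despite its usual strength in SHAPE, adenine is the least responsive base in seedling mRNA measured this way. Low leader averages alone therefore won't demonstrate structure. Evidence is limited and the size of the gap is unsettled, so measure it in your samples.

Take positions with at least 1,000 reads and, before normalizing, graph each base's cumulative mutation rates for probe and solvent in both groups. An adenine rise matching the others needs no further attention. If it is smaller, compare bases at accessible ribosomal RNA sites known to be unpaired. A shortfall there implicates the assay, whereas a normal response favors real pairing or protection in your mRNAs.

Compare leaders and coding regions in 50-nucleotide windows. For acclimation, calculate log2(cold reactivity/warm reactivity) at matched positions and smooth over 10 nucleotides. Neither kind of averaging removes composition effects, so rerun comparisons between regions without adenines. Describe the leaders as more structured only if the remaining bases agree.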